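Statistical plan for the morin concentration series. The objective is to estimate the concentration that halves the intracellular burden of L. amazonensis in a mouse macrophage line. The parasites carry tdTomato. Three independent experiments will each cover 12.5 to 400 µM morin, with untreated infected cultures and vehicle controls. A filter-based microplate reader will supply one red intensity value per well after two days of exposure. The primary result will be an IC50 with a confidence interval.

Ordinarily, intensities would be normalized to controls and fitted with a sigmoid, but morin adds background that erases the dose response. This begins near 75 µM in RAW 264.7 cells with 535/25 excitation and 595/35 emission filters. Sparse evidence indicates that neither washes nor subtracted blanks eliminate it, so the analysis will depend on neither.

The primary endpoint will instead be the microscopic infection index. Chamber-slide cultures will be stained with Diff-Quik, and amastigotes counted in 200–500 macrophages apiece. The index equals the percentage of macrophages infected multiplied by amastigotes per infected macrophage. Inhibition, defined as 100 × (1 − treated index/control index), will be fitted by nonlinear regression. If it never reaches 50%, the result will read "above 400 µM". A matching two-day toxicity assay will provide CC50/IC50.

To find our own interference threshold, uninfected macrophages will receive morin or vehicle and undergo identical handling. Fluorescence will be excluded wherever morin's contribution is appreciable relative to the parasite signal. If the remaining doses yield no IC50, they will be reported only as percent inhibition. The primary estimate and its interval will come from counts.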